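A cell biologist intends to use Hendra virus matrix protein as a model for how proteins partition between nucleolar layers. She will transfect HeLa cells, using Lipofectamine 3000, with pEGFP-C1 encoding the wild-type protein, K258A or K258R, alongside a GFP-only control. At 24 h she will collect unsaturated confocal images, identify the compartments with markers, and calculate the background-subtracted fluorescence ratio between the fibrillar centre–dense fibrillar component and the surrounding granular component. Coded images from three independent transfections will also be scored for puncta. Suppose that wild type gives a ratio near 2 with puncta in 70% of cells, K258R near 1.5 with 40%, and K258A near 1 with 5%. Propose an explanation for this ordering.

The ordering suggests that residue 258 promotes enrichment in the fibrillar centre–dense fibrillar component (FC-DFC) in two ways: through its positive charge, and through something specific to lysine, plausibly its ability to be ubiquitinated.

Wild type has both properties and is enriched about twofold over the granular component. Arginine keeps the charge but cannot accept ubiquitin or other lysine-specific modifications, so K258R retains only part of the enrichment. Alanine removes both the charge and the modifiable side chain, and a ratio near 1 means that K258A has essentially no preference between the layers. A basic surface could bind an acidic, phosphorylated FC-DFC protein such as Treacle, with modification of the lysine strengthening binding or retention.

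The puncta scores fit the same explanation. As enrichment weakens, fewer cells have spots that stand out from their surroundings, giving the decline from 70% to 40% to 5%.

Different expression levels are unlikely to account for this pattern. The ratio compares two compartments within the same cell, so overall brightness cancels when background is subtracted and pixels are unsaturated. Abundance would have to alter partitioning itself, for example by saturating FC-DFC binding sites. That would require systematically greater nucleolar loading of the mutants, enough to erase K258A enrichment almost entirely. The constructs share a vector, promoter and imaging time, and transient transfection produces broad, usually overlapping ranges of expression, so altered targeting is the better explanation.

The role of ubiquitin remains a proposal, because arginine also differs from lysine in shape and hydrogen bonding and might simply fit a binding site less well. The best reading is that positive charge at position 258 supports partial FC-DFC targeting, while lysine itself is needed for full enrichment.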